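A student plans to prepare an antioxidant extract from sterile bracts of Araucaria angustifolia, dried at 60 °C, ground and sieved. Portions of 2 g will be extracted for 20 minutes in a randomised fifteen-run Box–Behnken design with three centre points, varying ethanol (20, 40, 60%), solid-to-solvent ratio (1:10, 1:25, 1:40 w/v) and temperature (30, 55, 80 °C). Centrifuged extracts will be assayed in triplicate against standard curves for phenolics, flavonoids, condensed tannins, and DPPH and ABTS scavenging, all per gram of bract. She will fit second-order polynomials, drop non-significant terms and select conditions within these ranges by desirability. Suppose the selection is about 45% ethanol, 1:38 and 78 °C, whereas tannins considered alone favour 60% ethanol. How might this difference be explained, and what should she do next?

It helps to start with what her assays detect. The usual phenolics assay measures reducing capacity, and DPPH and ABTS respond to electron or hydrogen donors, so all three see a broad, overlapping pool that includes small, fairly polar compounds. Tannin assays respond more narrowly to flavanol units. Larger condensed tannins bind to proteins and cell walls and often need more organic solvent to release them. Desirability balances all five responses, so three correlated ones can readily pull the selection away from the tannin maximum.

I would consider whether ethanol itself raises the tannin signal, because both vanillin and acid–butanol colour yields are sensitive to water. If there were no extra tannin at 60%, the advantage would disappear when extracts were brought to the same solvent composition. With the usual dilution and excess reagent, the difference between 45% and 60% shrinks to a few percentage points or less in the assay. That could tilt a nearly flat response but is unlikely to create a strong trend.

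Evaporation could also concentrate the hot extracts, since 80 °C is close to the boiling point of 60% ethanol. An uncorrected 10% volume loss would inflate yields by about 11%. Ordinary closed vessels, or making up to volume, keep this small over 20 minutes, and nothing described suggests substantial loss.

The likeliest explanation is therefore a real difference in solvent preference, with 45% as the overall compromise. She should prepare fresh extracts at 45% ethanol, 1:38 and 78 °C and compare all five responses with the models' prediction intervals. Running 60% alongside would show how much tannin she gives up. If the predictions hold, she can adopt the selected conditions for a general antioxidant extract. Since 60% is the edge of her design, it is only the best tested level for tannins, and going higher is worthwhile if they become the priority.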